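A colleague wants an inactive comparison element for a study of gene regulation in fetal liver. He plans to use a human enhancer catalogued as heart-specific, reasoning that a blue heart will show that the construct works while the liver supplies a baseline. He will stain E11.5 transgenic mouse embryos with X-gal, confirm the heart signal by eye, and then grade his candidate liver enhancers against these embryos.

The baseline is the part of this plan that needs testing. Some enhancers catalogued as heart-specific also drive liver staining. That finding is so far a matter of expert judgement and unquantified views of single embryos, but if his element behaves this way, he could dismiss real liver activity as background.

He should have the comparison embryos rescored expressly for liver by someone unaware of the annotation. Accessibility in human fetal liver would be an added reason to look, although its predictive value is uncertain and its absence would not clear the element.

He should then section a few that still appear negative, together with a known liver-positive embryo and a stained nontransgenic embryo. Xylene-free paraffin embedding is a sensible precaution against possible stain loss. The run counts only if the positive liver stays blue and the nontransgenic liver shows no blue.

If sections alone reveal reporter stain, his negative calls need sections. If both readings agree, attentive whole-mount scoring will serve. He should define background with nontransgenic embryos and keep the heart element only if its liver passes these checks.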